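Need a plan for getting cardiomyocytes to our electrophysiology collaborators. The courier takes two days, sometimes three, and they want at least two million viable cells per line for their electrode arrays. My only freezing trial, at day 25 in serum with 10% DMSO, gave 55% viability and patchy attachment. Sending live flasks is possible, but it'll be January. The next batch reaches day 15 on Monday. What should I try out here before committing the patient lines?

I'd keep freezing, since three January days could kill live cultures. Try Monday's batch around day 16 to 20, as younger cells often recover better.

- Dissociate gently, since harsh harvesting may explain your 55%, and check viability before freezing.
- Compare CryoStor CS10 with your serum mix at 5 million cells/mL, cooling at 1°C/minute before liquid nitrogen storage.
- Thaw quickly, dilute dropwise and plate on Matrigel or fibronectin with 10 µM Y-27632 overnight.

Look for at least 70% viability and a beating sheet within a week. Then send trial vials in a dry shipper for your collaborators to test on their arrays. Budget two 5 million cell vials per patient line.

If recovery stays poor, trial filled, sealed flasks in a warm phase-change shipper with a temperature logger.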